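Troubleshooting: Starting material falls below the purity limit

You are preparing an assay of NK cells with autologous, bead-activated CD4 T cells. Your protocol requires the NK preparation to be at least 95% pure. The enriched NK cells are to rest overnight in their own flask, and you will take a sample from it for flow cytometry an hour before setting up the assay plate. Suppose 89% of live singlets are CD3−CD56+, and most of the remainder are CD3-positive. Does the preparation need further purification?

Yes. Read the CD3-positive events as T cells left over from enrichment, and the purity as 89%.

CD3 exclusion undercounts NK cells after they have been cultured with activated CD4 T cells, because a fraction acquire CD3 during contact and many stain dimly for CD4. This sample comes from the NK flask before the two cultures are combined. The ordinary gate is therefore valid, and the remedy is an ordinary clean-up.

1. Count the live cells in the flask. Multiply by 0.89 to estimate how many NK cells you have, and allow for some loss on a second purification.

2. Pellet the cells and resuspend them in separation buffer at the concentration specified for your NK enrichment kit. Break up or filter out clumps, which carry unwanted cells through a separation.

3. Repeat the negative selection, scaling the antibody cocktail and magnetic particles to the total cell count. Too many cells for the amount of reagent is a common reason for T-cell carry-over.

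4. Give the mixture its full incubation time, and stay within the capacity of the column or magnet. Collect the unbound fraction, which contains the NK cells.

5. Take a small sample, apply a viability dye, and stain for CD3 and CD56 for 30 minutes at 4 °C in the dark. Wash and acquire it with your normal settings.

6. Gate on live singlets. Calculate purity as the number of CD3−CD56+ events divided by all live singlets, multiplied by 100. Expect the CD3-positive population to have shrunk and the purity to have risen.

7. Recount the recovered cells and return them to culture medium. Release the preparation for the assay once the CD3−CD56+ fraction reaches 95%.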